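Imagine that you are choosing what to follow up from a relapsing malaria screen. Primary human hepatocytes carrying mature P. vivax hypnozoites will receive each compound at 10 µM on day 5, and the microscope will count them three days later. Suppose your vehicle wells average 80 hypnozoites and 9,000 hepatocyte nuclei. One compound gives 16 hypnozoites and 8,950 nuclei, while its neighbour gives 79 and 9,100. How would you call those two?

You would call the first a hit and the second a negative, just as the parasite counts suggest.

Recall when those counts mislead us. At doses that injure hepatocytes, hypnozoite numbers often come back up, so an active compound can look weak. Injury can also push the numbers down and give us a false hit. That is why a well missing about a fifth or more of its host nuclei stays undecided until we have tried lower doses.

Now look at our nuclei. We have 8,950 and 9,100 against a control of 9,000, so both wells are within about one percent of vehicle. Neither has lost host cells to any meaningful degree, and we can do the ordinary arithmetic.

One minus 16 over 80 gives 80% inhibition. One minus 79 over 80 gives essentially none, and a negative at a nontoxic 10 µM usually stays negative across a day-8 dose response. Send the first compound for routine confirmation, and record the second as inactive in this assay.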